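An RNA sequencing analyst would naturally assume that twice the reads means twice the counts for every gene. I read that many genes don't oblige, so dividing by library size leaves trends that can create or conceal correlations between them.

I also read about the leaf peroxide sensor HyPer7, whose minimum is set with the reducing agent DTT. Where redox balance is altered, DTT can push the reading up, probably through peroxide production, and genotype comparisons go wrong. Both methods depend on a standard behaving in a way that nobody checked.

Now for my own job.

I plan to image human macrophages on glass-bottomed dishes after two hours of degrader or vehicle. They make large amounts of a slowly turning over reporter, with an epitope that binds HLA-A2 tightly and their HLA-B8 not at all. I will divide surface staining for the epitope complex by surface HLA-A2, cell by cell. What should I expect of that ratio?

My unchecked standard is HLA-A2, and any response it makes will be folded into my result. It stands where library size and the DTT minimum stood, though the mechanism differs. Class I export seems to be limited by peptides, which my treatment supplies. I expect the ratio to rise, but suspect it will undersell the induction: a sixfold gain over a total that grew by half would read as fourfold.

Degrading one abundant protein can enlarge the presenting allotype's surface pool. That rests on one mouse line, so I must check mine. I'll report background-subtracted complex and HLA-A2 separately, add an HLA-B8-specific stain, and treat reporter-free cells alongside. If peptide supply is responsible, HLA-A2 should rise only in reporter cells, with HLA-B8 unchanged.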